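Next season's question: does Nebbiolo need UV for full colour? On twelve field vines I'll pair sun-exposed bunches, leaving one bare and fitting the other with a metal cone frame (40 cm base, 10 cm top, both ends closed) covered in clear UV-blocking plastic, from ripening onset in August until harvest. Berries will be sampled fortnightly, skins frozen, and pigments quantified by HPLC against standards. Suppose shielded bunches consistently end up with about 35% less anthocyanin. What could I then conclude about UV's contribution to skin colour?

The comparison isolates UV only if the cone changes little else that affects pigment. A clear enclosure closed at both ends admits most solar energy while suppressing air movement, so it acts as a small greenhouse. In August and September sun, enclosed berries could run roughly 5 to 10 °C warmer than bare ones, with higher humidity too.

That is large enough to matter. Anthocyanin synthesis falls and degradation increases as berry temperatures pass about 30 to 35 °C, a range that exposed bunches already approach. Several extra degrees each sunny day through ripening could cut pigment by tens of percent, especially in a weakly coloured variety such as Nebbiolo. Heat could therefore explain much or all of the 35%. Pairing within vines cannot remove this, since every shielded bunch is also enclosed.

The result would show that the enclosure lowers anthocyanin, but it would neither establish nor quantify a UV contribution. UV may promote colour, although warming is probably a substantial part of this deficit. The design needs identical cones of UV-transmitting film, matched for visible transmission, with both types ventilated and berry temperatures logged. The difference between the two films at matched temperature would estimate UV's contribution, while bare bunches would reveal the enclosure effect.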